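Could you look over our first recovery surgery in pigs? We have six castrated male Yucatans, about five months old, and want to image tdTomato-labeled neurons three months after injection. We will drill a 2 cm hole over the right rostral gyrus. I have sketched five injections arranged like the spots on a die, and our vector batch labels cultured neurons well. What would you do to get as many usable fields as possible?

Spreading injections across the hole is the usual choice, but it assumes that the same cortex will be there when you return. At this age the skull thickens and remodels, and the brain tilts relative to it. Expect your two lateral sites to end up under bone and your medial ones to stay visible. The center is uncertain.

1. Redraw the pattern first, as this matters most. Keep every site in the medial half and gain separation from front to back. Allow room for the objective, and avoid the sagittal sinus and its veins. If your target is fixed, move the hole so that the target lies medially.

2. Before injecting, protect the cortex from dural adhesions. Tilt the table 30–45 degrees head-up, lower end-tidal CO2 to 33–35 mmHg, and slide a flat, clear PDMS disk 5–10 mm under the dural edges. Glue it to the dura, because loose disks migrate and sutures tear through.

3. Inject through the disk and map each site against the surface vessels. Note its distance from the rim.

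4. Line the hole with a rigid polypropylene ring to limit ingrowth. Keep it separate from the disk so that insertion stays gentle. Close the skin over everything, since pigs rub their heads.

5. At reopening, match your map and image the most medial sites first. If the entire field is cloudy, look for a membrane beneath the disk, remove it, and replace the disk.

6. If a site is missing, follow its vessels to the rim, extend the hole laterally, and resecure the disk. Check fluorescence there before doubting your vector.

The medial placement rests on uncontrolled, qualitative observations in animals like yours, so I cannot give you a safe margin in millimeters. Measure the rim distances again at reopening and use the change to position injections in later pigs.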